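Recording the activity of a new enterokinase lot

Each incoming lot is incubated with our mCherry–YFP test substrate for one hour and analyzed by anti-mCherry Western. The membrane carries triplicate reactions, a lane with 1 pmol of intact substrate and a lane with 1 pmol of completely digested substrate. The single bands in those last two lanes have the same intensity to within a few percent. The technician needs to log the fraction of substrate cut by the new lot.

1. Choose an exposure in the linear range and subtract local background, because saturation and haze both distort band ratios.

2. Look at the two reference lanes. A band ratio understates cleavage, sometimes severalfold, when free mCherry gives less signal per molecule than its parent fusion. On this membrane, equal molar amounts give equal signals. The relative response is therefore about 1, and the standard calculation is adequate without correction or additional assays.

3. Measure the free mCherry band, P, and the intact band, U, in each reaction lane. Draw the boxes as you did for the references so that the measurements are comparable.

4. Calculate P/(P + U) for each lane. Working within a lane cancels small loading differences. For instance, 650 units of product and 350 of intact substrate correspond to 65% cleavage.

5. Log the mean and spread of the triplicates as the fraction cut. Save the reference intensities with the lot number, since they document why the direct ratio was valid for this blot.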